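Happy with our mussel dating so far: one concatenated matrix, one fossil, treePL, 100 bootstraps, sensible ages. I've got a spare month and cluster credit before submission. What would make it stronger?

I'd spend the month on calibrations, alternative matrices and an independent Bayesian analysis. Every age currently depends on one fossil and one matrix, and your bootstraps capture sequence sampling error while leaving out calibration, alignment, filtering and clock uncertainty. In priority order:

1. Add two to four well justified fossils on separate branches, adding outgroups if necessary. Record the specimen, diagnostic characters and stratigraphic age for each. Convergent shell shapes make mussel placements risky, so calibrate the stem when crown membership is doubtful. If no others qualify, compare against a published secondary calibration with its full interval.

2. Rebuild the matrix. Processing can change relative branch lengths and push ages well outside their bootstrap intervals without altering the topology, especially with one distant fossil. Align the same loci two ways, one codon-aware for coding genes, and filter each at about 15%, 50% and 80% of genes per sample, keeping taxa that define key and calibrated nodes. Holding the calibration constant, redo branch lengths, cross-validation and bootstrap dating for each.

3. Test what controls the ages. Drop each fossil in turn and try two or three defensible root maxima. Repeat treePL cross-validation, then try smoothing values tenfold either side of the optimum. These runs are cheap and answer the likeliest reviewer questions.

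4. Run MCMCTree on your fixed topology with approximate likelihood and soft bounds, under both independent and autocorrelated rates. Use two chains each, aim for effective sample sizes above 200, and include a run without data to see how much the priors dictate. BEAST 2 with a fossilized birth-death model is preferable if you have many placeable fossils, but could overrun your month.

5. Check sensitivity to gene choice. With hundreds of loci, redate using the 50 or so most clocklike informative genes, and on an ASTRAL topology if it differs. With a few mitochondrial genes, try excluding third positions, and make sure you haven't mixed male and female mitotypes, since many mussels have doubly uniparental inheritance.

Allow one week for fossils and realignment, two for runs and one for writing, and start a pilot chain now to gauge run time. I'd skip extra bootstraps of the current matrix, which would barely change the intervals.

Finish with one figure comparing your key node ages and intervals across analyses, and report the spread as a sensitivity range. If the biological conclusion survives them all, that is your strongest argument, and if it doesn't, report the assumption responsible.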